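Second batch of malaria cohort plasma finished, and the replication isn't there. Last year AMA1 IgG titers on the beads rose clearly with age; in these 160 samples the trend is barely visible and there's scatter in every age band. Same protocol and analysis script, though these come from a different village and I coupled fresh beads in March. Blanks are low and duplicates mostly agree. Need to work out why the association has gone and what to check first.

My best bet is a real village difference, but the March beads are quickest to exclude. I'll first run about 12 of last year's plasmas, spanning low to high, plus the positive pool on them, alongside old beads if available.

- If the old values reproduce, I'll compare exposure. Uniformly high titers suggest an early plateau under intense transmission, while low, patchy ones suggest little exposure. I'll check age range, season and current parasitemia, then model log titer against age and village.
- If values are compressed or reordered, I'll recouple with fresh EDC and sulfo-NHS, confirming the AMA1 allele and lot. ELISA is my fallback.
- If neither fits, I'll check the plate maps and age merge, since mismatched IDs leave duplicates agreeing, and dilute any saturated samples further. If the script reports EC50s, which ignore curve height, I'll also overlay the raw curves and, if plateaus differ widely, reanalyze both batches by area under the curve.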